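Can a score improve while the thing you care about does not?

Sports scientists often calculate retained water as fluid drunk minus urine. A richer milk drink may reduce urine and so score better, yet unabsorbed carbohydrate holds water in the bowel. The extra stool loss can cancel the apparent gain.

Biochemists sometimes weigh out an arginine-rich histone powder as the protein H3, although it can be mostly other histones. A stronger effect from more powder may owe nothing to H3. Both measures bundle the target with something else.

Exercise.

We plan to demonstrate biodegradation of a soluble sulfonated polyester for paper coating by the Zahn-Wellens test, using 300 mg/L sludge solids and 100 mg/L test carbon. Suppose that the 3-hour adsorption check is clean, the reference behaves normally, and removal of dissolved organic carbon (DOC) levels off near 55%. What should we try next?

Solution. More sludge or more time is tempting, but the score counts all departures from solution. Pushing up such a total may simply enlarge its unwanted share. Sorbed carbon would be the equivalent of stool water or the other histones, and extra sludge offers extra surface. A higher figure could produce a false pass, and even 55% may be generous.

The early check covers only rapid sorption of intact polymer. Fragments formed later can probably stick as well, although few materials have been examined. Keep the loading and repeat in sealed respirometer bottles with CO₂ traps, blanks and controls, for 28 days in darkness at 22–25 °C. Measure oxygen uptake and DOC in those same bottles. Judge biodegradation by blank-corrected uptake against the pass level of 60% of theoretical demand, and if it lags far behind removal, test the monomers separately.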